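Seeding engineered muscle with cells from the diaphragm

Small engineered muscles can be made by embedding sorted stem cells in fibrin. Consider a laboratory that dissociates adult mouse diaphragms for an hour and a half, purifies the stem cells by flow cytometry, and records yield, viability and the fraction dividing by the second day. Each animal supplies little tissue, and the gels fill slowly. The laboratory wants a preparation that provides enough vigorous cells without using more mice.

Richer medium is the obvious remedy, but much of the cells' potential is lost before seeding. Enzymatic digestion activates the stress kinases p38 and JNK, which promote premature activation and death. Both are active within 40 minutes, so icing the finished digest comes too late. The essential measures are to inhibit both from dissection onwards and to shorten the warm incubation.

Full strength below means 10 µM SB202190 with 2.5 µM SP600125, added that day from DMSO stocks. The pair works better than either drug alone.

1. Dissect into HBSS containing 0.2% BSA, antibiotics and one-tenth-strength inhibitors.
2. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with inhibitors at full strength.
3. Incubate at 37 °C for 20 minutes, agitating gently every 10.
4. Allow the pieces to sink, and remove the liquid to ice-cold HBSS/BSA with full-strength inhibitors. Incubate the pieces in new digestion solution for 20 minutes more.
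5. Combine the fractions, pass them through a 40 µm strainer and centrifuge at 300 × g for 10 minutes.
6. Lyse erythrocytes for 10 minutes with full-strength inhibitors, and wash at one-tenth strength.
7. Stain on ice for 45 minutes. Sort live cells that lack lineage markers and SCA1 but carry CD34 and α7-integrin. Staining, sorting and collection buffers all need full strength.

A benefit in diaphragm constructs should be confirmed against a DMSO-only preparation. Look for weaker phospho-HSP27 and phospho-c-JUN staining after digestion, better viability and yield, and roughly double the number of cells that have divided by 48 hours. Fos induction and an early fall in PAX7 protein occur even when the procedure works. If too few cells are released, run a time course and adopt the shortest adequate incubation.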